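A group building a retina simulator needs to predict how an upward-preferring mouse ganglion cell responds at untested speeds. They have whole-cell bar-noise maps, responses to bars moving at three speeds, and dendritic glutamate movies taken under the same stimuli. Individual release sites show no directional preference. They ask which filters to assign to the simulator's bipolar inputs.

Start with how the recording arises. Give input i a weight wᵢ, spatial profile Sᵢ and time course Kᵢ. The whole-cell map is approximately

M(x,t) = Σ wᵢSᵢ(x)Kᵢ(t).

With shared kinetics, this becomes K(t)ΣwᵢSᵢ(x), which has no tilt whatever the individual profiles are. Many sets of profiles give that sum, so it cannot specify the filters.

Yet a bar at speed v crosses a field of width d in roughly d/v. Shape therefore becomes timing during motion, and spatial differences can rival kinetic ones in producing selectivity.

It follows that each input must be measured before summation. For each terminal-sized region, average glutamate signals after bar onset by position in 20 ms bins. Fit central kinetics, half-maximum width and the flanking surround, using several bar orientations to capture elongation. Regress these against position along the preferred axis, allowing for cell and animal, and use the fitted inputs in the simulator.

This reasoning rests on feedforward models and omits inhibition. Before extrapolating, check the summed filters against held-out responses at all three speeds.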